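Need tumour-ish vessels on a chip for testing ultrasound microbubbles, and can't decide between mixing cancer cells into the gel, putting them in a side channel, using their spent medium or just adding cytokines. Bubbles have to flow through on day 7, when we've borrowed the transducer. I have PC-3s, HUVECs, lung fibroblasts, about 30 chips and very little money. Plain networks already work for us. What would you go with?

I'd use PC-3 spent medium on your existing networks. It's nearly free, and you can add it after lumens form, protecting day 7 perfusion.

Condition your endothelial medium on 70 to 80% confluent PC-3s for 24 hours, spin, filter and freeze. Feed one part to two parts fresh medium daily from day 4 or 5. Half or more can distort growing vessels until they perfuse unreliably, though the limit may differ with PC-3s and this late start. Pilot six chips, checking diameter, dextran leakage and bubble passage, and lower the dose if flow suffers. Then split the rest between treated and control. Confirm flow with beads on day 6, and resuspend bubbles just before loading because they float.

If nothing changes, start on day 2, or use overnight TNF-alpha at 5 to 10 ng/mL for leaky, inflamed vessels. Choose the side channel if you need ongoing crosstalk, and cells in the gel only if you're measuring delivery to tumour cells, since that risks perfusion most.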